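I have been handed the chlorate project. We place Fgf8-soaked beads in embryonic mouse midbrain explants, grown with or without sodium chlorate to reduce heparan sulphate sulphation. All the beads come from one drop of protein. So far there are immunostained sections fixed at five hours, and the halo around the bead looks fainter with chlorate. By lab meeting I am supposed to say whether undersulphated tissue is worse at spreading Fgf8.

One drop makes the beads equal at implantation, but they then spent five hours in different tissues. Tissue lacking heparan sulphate can cost a bead about half its signal within hours, so a gradient can start above control and end far below it. If chlorate does something similar, I could get the answer backwards. I need the beads measured, and I need earlier samples.

1. I will run both groups in parallel and fix at one, two and five hours, including blank beads.
2. In every explant I will measure a thin band just inside the bead's edge. If it saturates, I will add a shorter exposure, identical across groups.
3. I will measure tissue separately in 10 µm rings out to about 200 µm, subtract the matching blank background from bead and tissue, and scale everything to the one-hour controls' mean innermost ring.
4. I will calculate each profile's area and use residuals to choose between an exponential and a power law, log I = a + b log d. Here I is intensity, d is micrometres from the edge, and b describes decay.
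5. Before comparing gradients, I will test bead signal by two-way ANOVA on treatment and time, with confidence intervals. The intercept a should agree, but it comes from tissue and cannot replace the bead reading.
6. Where beads match, I can attribute area and slope differences to tissue. Otherwise I will report depletion and use earlier, matched times. Dividing by final bead signal is not a validated fix, since earlier output also built the halo.
7. I will call a group steady only if its successive profiles agree.

The evidence for this timing comes from one ligand in one tissue, so my series must establish our window. If all I have by the meeting is depleted five-hour beads, I will say that source and tissue effects cannot be separated.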